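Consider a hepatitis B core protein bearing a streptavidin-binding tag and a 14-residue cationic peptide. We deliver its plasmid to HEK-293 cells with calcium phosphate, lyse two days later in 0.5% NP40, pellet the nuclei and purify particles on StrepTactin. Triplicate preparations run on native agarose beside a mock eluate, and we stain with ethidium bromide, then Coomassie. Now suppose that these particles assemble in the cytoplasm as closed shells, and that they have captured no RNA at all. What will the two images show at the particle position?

We will see a clear Coomassie band at the particle position in all three preparations, with little or no ethidium fluorescence at the same place. The mock eluate will show neither signal there.

Coomassie detects the protein shell whether it is full or empty, and an empty shell still migrates as a discrete species according to its size and surface charge. Ethidium needs nucleic acid to fluoresce brightly, and we have supposed that no RNA was captured.

Because ethidium also stains DNA, we might ask whether plasmid or cellular DNA could light up the band anyway, particularly with a cationic peptide present. That would require appreciable DNA to be enclosed or to stay attached throughout purification and electrophoresis. Our shells form in the cytoplasm, where free DNA is scarce compared with RNA, and once closed they cannot admit it during lysis. Mild NP40 lysis lets us remove chromatin with the nuclei, and the column washes remove most residual plasmid. Any remaining traces are unlikely to form a matching band, so we expect the pattern of empty particles.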